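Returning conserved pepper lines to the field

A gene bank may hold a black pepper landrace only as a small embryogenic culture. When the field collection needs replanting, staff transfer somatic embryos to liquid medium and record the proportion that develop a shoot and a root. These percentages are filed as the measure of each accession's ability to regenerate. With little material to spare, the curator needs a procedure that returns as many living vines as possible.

The most consequential choice is the sugar used for conversion. Simply raising the maintenance sucrose to 3% gives respectable regeneration percentages, but embryos go on proliferating and plantlets are glassier and poorly rooted. About half may die in hardening, despite a charcoal passage. Glucose gives thick, branched taproots and close to complete establishment. Fructose yields thin roots, mixing it with glucose is inferior to glucose alone, and maltose and sorbitol produce unhealthy plants.

1. Build up stocks in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. Avoid 3% glucose here, since it suppresses multiplication.
2. Make full-strength, hormone-free liquid SH with 30 g/L glucose as its only sugar. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.
3. Inoculate each 250 mL flask, holding 50 mL, with about 50 mg of torpedo to cotyledonary embryos. Shake at about 25°C with 16 hours of light daily, changing the medium on day 15.
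4. Around day 30, transfer green plantlets with thick taproots to a 1:1 mixture of sand and potting soil. Reserve solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal for poorly rooted individuals.
5. Enclose pots in moistened clear bags for 15 days, at about 25°C and 70% room humidity, with the same day length.

The procedure derives from two closely related varieties in one laboratory, so landraces and greenhouses may give different outcomes. Before committing an accession, take at least three flasks on each sugar through hardening, noting taproot thickness, branching and glassiness. Select by yield, calculated as conversion fraction × survival fraction, and divide the number of vines required by that yield to obtain the embryo requirement. Other species in the collection need separate testing.

Why glucose works is unsettled. At 30 g/L it is about 167 mM, against 88 mM for sucrose, so investigating osmotic effects requires equimolar controls.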